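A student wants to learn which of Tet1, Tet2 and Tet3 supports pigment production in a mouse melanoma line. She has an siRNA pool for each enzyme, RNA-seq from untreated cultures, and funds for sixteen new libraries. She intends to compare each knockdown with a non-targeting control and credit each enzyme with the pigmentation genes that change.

Taken at face value, her comparison could credit genes to an enzyme the cells never made. To see why, approximate a gene's response as:

change = s × B × f + off-target effects + noise

Here B is baseline enzyme abundance, f is the fraction removed, and s is the gene's sensitivity. As B approaches zero, the first term vanishes however good the siRNA is. Replication reduces noise but preserves off-target effects, which can then look convincing.

B must therefore be measured first. Even widespread enzymes go missing: in human HepG2 cells, NSD1 mRNA is around 1% of TBP or less, despite published knockout phenotypes.

She should convert each untreated value to parts per million, using 1,000,000 × gene value ÷ protein-coding total, compare it with Tbp, and question anything below about 1. Because RNA only approximates B, she should also test her stock by RT-qPCR and western blot beside expressing cells, checking raw Ct values against a control lacking reverse transcriptase. Libraries intended for undetectable enzymes should go to independent siRNAs against the others.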